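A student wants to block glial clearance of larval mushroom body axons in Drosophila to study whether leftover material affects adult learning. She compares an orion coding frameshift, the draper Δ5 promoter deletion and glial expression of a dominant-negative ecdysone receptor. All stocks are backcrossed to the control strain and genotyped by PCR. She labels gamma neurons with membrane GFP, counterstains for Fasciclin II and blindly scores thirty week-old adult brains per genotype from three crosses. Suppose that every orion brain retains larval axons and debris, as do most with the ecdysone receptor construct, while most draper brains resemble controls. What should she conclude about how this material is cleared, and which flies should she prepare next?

Persistent axons and debris in the orion flies, together with the ecdysone receptor result, would support a need for Orion and for hormonally responsive glia. It would be tempting to add that Draper is dispensable, but the nearly normal draper brains cannot establish that.

Backcrossing, independent crosses and blind scoring make background or observer effects unlikely explanations. GFP could fade in fragments that have been engulfed but not digested, so a clean image does not prove complete disposal. Still, the other genotypes show that unengulfed material remains detectable at this age, and Fasciclin II provides a separate view of surviving axons.

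Timing is a more serious concern. Pruning normally occurs early in pupal life, leaving well over a week for another engulfment route to remove material that Draper would have cleared promptly. A substantial delay could therefore look like no defect at all.

The allele is also a risk. The Δ5 deletion removes the promoter region but leaves most of the coding sequence, which could be transcribed from another start site and translated into functional receptor in these glia. PCR confirms the deletion without showing that the protein is absent, even if the stock behaves as a null in other tissues. Comparing it with an orion frameshift may therefore amount to comparing partial with complete loss. Residual Draper is only a possibility here, but it would undermine any claim that Orion works through a different receptor, and examining younger Δ5 flies alone would not exclude it.

She should leave Draper's role open and prepare a backcrossed draper coding null that disrupts all isoforms, scoring it beside Δ5 and controls at eclosion and at one week. Persistence only in the coding null would indicate residual function in Δ5, whereas early debris that disappears in both would indicate slower clearance without Draper. Meanwhile, the orion flies are her most dependable source of retained material for the learning experiments.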